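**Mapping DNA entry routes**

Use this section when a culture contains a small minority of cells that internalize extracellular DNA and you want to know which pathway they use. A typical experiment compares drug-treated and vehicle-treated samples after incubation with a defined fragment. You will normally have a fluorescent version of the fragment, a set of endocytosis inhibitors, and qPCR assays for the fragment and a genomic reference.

1. **Establish that each drug makes far fewer cells leaky than are naturally competent.** Titrate with fluorescent DNA and an impermeant dye present together. When only 1% are competent, leakage into the rest can multiply the bulk signal many times, and routine viability checks are too coarse to exclude it.
2. **Calculate kd/f for every dose.** Here d is the newly leaky fraction, k is probe brightness in leaky versus competent cells, and f is the competent fraction, confirmed by confocal imaging after protease stripping. This term adds to the treated-to-control ratio, so detecting a halving requires it to be far below 0.5.
3. **Repeat for each cell type.** The damaging drugs differ between them. If no dose passes, replace the drug or sort intact cells.
4. **Apply DNase, then proteinase K, before qPCR.** This clears surface material but cannot reliably remove leaked DNA.
5. **Require reproducible decreases with independent inhibitors.** A large rise probably reflects injury and says nothing about the pathway.
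6. **Cross-check against images and cell counts.** Binding and entry can diverge. The damage explanation also rests on limited evidence, and these leakage safeguards have not been validated.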